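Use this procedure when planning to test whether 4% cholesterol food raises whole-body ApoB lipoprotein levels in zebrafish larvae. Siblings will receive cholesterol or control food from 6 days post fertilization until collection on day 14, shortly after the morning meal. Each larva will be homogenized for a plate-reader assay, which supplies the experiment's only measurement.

A 48-hour fast matters when counting dark livers, because scoring a day sooner leaves about a quarter to a third of cholesterol-fed livers clear. This assay measures ApoB in homogenates, so ordinary fed sampling is appropriate.

1. Feed both groups at the same times, so that only the diet differs.
2. Collect them at the same interval after the meal, because recent feeding can affect lipoproteins.
3. Put both diets on each plate, so that plate differences cannot mimic a diet effect.

Go ahead with fed larvae on day 14.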